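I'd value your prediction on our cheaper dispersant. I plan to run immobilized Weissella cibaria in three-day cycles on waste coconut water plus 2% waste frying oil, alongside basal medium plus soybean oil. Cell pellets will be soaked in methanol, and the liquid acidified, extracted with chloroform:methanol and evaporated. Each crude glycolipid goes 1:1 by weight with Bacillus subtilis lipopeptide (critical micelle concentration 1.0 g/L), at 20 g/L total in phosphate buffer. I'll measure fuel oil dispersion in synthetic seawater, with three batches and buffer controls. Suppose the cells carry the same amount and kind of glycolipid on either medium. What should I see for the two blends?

If the cells carry the same glycolipid, I need to ask what else could differ in the material being weighed. The extract is crude, so it will also contain membrane lipids and some oil carried down with the pellet. Frying oil brings more free fatty acids and oxidised compounds than fresh soybean oil, and those could dilute the glycolipid or alter the interface themselves.

How much difference would that make? Both cultures contain oil, most unused oil floats away from the pellet, and methanol dissolves intact triglyceride poorly. Coconut sugars and salts should mostly leave with the supernatant or the aqueous extraction phase. Some polar oil products will get through, but only the difference between the extracts counts. As a rough illustration, a fall in glycolipid purity from 80% to 65% would lower the blend from 8 to 6.5 g/L glycolipid, while its 10 g/L lipopeptide stays fixed. That is under a tenth of the combined surfactant. I'd expect a clear loss to require something nearer a halving of purity, which is possible with a visibly oily pellet but isn't my first expectation.

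I also wonder whether the lipopeptide could hide a difference. It starts at ten times its critical micelle concentration and should provide substantial activity itself. Dilution into seawater means that this doesn't guarantee saturation, but it will probably cushion modest variation in the glycolipid half. That limits what a tie says about the glycolipids, without undermining the comparison of the blends.

I therefore expect both blends to disperse fuel oil much better than buffer and about equally well, with any gap comparable to batch variation. That would support using the cheaper feedstock in this formulation. I'd compare them at the same dispersant-to-oil ratio, and include lipopeptide alone at 10 g/L if you also want to show what the glycolipid contributes.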